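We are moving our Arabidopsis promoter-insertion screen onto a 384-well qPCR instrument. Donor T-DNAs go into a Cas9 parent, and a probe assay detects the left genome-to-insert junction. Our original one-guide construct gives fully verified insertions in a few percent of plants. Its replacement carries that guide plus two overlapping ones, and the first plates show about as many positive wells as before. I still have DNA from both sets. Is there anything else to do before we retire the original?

Keep the original in service, because those plates cannot tell you whether the replacement is as good. Your probe reports one junction, including alleles whose other end is wrong. When a single guide already works well, adding guides can leave cutting and junction signal unchanged while precise insertions become several times rarer.

Go back to the stored DNA and amplify across the whole site, using genomic primers beyond both homology arms. Sequence products of the expected length. For each construct, divide the number of plants with a correct allele by all transformants screened, and compare the counts by Fisher's exact test. Measure target-site indels too, to see whether the extra guides bought any cutting.

Unless the replacement improves precise yield, stay with one cassette. Use qPCR to shortlist plants, but size the screen from the verified rate p, allowing 3/p plants for a 95% chance of at least one insertion.

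Extra guides can help where targeting is poor. The evidence is sparse and labs disagree, so confirm your choice with parallel transformations.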